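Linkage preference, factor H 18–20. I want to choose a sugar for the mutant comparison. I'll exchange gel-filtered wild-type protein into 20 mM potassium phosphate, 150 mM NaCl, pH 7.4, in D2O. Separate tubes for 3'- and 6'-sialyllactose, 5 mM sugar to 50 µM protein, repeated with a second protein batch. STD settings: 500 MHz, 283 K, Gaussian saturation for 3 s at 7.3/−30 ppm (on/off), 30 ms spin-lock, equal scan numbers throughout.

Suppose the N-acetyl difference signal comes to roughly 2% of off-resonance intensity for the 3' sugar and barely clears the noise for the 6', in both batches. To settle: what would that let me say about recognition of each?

A difference signal only reports binding if the saturation reached the sugar through the protein, so the first thing to consider is direct irradiation. Your 7.3 ppm pulse is about 2 ppm, or 1,000 Hz, from the nearest anomeric proton and over 2,600 Hz from the N-acetyl methyl. A typical 50 ms Gaussian pulse has a bandwidth of only tens of hertz, and the acetamido NH near 8 ppm will have exchanged away in D2O. Direct saturation should also affect both isomers about equally, so the nearly blank 6' spectrum puts that artefact well below your 2%. The same comparison, together with the spin-lock, argues against residual protein signal under the methyl peak.

The other consideration is that STD intensity depends on exchange rate and contact geometry as well as occupancy. The 6' sugar could be quiet because it leaves the protein too slowly or binds with its methyl pointing away. Slow release would require unusually tight binding for a trisaccharide at a shallow sialic acid site, so that is unlikely. A different pose is possible, but should show up as transfer to other protons in the spectra you will already have. Very weak binding could still go undetected at 5 mM, and the intensity ratio cannot be converted into a Kd ratio.

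You could say that wild-type factor H 18–20 recognises 3'-sialyllactose, with its N-acetyl group close to the protein, while 6'-sialyllactose shows little or no detectable binding under matched conditions. That supports a preference for the α2,3 linkage, without establishing that α2,6 never binds. Use 3'-sialyllactose for the mutant comparison, keeping the same concentrations and settings.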